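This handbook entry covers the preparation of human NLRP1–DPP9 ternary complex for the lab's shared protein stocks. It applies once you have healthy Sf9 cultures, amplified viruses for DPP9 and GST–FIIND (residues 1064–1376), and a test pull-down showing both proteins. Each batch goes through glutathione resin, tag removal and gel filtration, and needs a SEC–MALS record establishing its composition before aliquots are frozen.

Always express free UPA from its own construct, because autocleaved FIIND stays together and supplies too little.

1. Include a third virus encoding SUMO fused directly to UPA residue 1213, so that host proteases expose the end that enters DPP9.
2. Prepare a control without it, since outcomes vary between labs and need checking here.
3. Judge both by SEC–MALS at 0.5–1 mg/ml, because weak binary complexes pass pull-down and gel filtration but then dissociate to DPP9 dimer (190–200 kDa).
4. Accept batches whose separately fitted leading peak is 250–265 kDa and absent from the control, as this supports ternary assembly.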